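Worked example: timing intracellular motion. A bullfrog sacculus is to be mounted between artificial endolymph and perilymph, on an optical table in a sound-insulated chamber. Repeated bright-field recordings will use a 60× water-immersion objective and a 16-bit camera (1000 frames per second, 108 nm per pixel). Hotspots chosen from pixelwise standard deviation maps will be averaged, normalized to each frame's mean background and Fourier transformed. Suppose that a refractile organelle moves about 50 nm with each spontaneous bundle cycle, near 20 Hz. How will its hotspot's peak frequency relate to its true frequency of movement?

The hotspot's main peak will match the organelle's true frequency, near 20 Hz.

A 50 nm movement is about half a pixel and well below the width of an optically blurred edge, roughly 300 nm. Over that distance, the intensity change is approximately the displacement multiplied by the local intensity gradient, so brightness rises and falls once per cycle. The standard deviation map picks out the steep edges where this approximation works best. Opposite edges vary in antiphase, so each should be averaged as its own hotspot. A weak 40 Hz harmonic may appear from curvature of the intensity profile or a nonsinusoidal bundle cycle. Sampling at 1000 frames per second gives 50 frames per cycle, so aliasing is not an issue.

Could the setup supply the peak instead? It would need to produce a localized signal near 20 Hz that exceeds the organelle's. Camera and photon noise are broadband and raise the spectral floor. Lamp flicker is shared across the frame and is largely divided out by background normalization. Vibration is suppressed by the table and chamber, and any remainder would move sharp edges throughout the field together. Meanwhile, an edge with 10% contrast moving 50 nm changes intensity by roughly 1 to 2%, which is readily detected over several pixels and many cycles.

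The peak can therefore be read directly as the movement frequency, with some broadening because spontaneous bundle cycles vary in length.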